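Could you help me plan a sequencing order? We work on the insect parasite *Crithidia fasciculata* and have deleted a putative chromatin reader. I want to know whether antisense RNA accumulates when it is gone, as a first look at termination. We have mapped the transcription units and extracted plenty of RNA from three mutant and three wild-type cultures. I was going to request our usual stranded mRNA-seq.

Order twelve libraries, giving each extract one stranded oligo(dT) preparation and one stranded, random-primed, rRNA-depleted preparation. Check that the depletion probes match *Crithidia*.

Standard mRNA-seq alone could miss your phenotype. In bloodstream *T. brucei*, it reveals local antisense peaks when base J is lost, yet overlooks the unit-wide rise when H4v is lost. Depletion catches that rise but misses the peaks, probably because its starting antisense level is 10–100 times greater. These patterns may differ in your organism, so you cannot safely pick one beforehand.

When the reads arrive, tally each strand in 5 kb windows spaced 1 kb apart, orienting them by your unit map. Normalize per million mapped reads, because using total antisense would cancel a uniform gain. Calculate mutant over wild type for each library type, check that sense signal is steady, and assess unit ends and entire units separately.

Compare the two wild-type baselines to learn how large the background difference is in *Crithidia*. Name the fraction behind each finding, and measure nascent RNA before calling any increase readthrough.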